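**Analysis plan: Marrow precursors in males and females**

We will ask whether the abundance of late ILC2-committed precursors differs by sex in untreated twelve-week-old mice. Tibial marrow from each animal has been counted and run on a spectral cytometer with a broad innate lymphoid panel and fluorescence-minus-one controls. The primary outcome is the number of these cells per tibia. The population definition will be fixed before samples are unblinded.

Standard analyses start from α4β7⁺ progenitors, which undercounts this stage because α4β7 diminishes when IL17RB switches on. We will therefore include the entire α4β7 range and define targets as live, single Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells. We require IL18Rα because committed cells keep it until after they acquire ST2.

Each animal's target frequency among live singlets will be multiplied by its viable cell count per tibia. Since the exact loss from α4β7 gating is uncertain, we will estimate it by backgating in each sex.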